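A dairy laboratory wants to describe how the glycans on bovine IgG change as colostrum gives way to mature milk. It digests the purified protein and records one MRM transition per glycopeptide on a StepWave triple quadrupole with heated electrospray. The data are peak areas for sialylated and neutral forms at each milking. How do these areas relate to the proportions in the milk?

Suppose N molecules of a sialylated glycopeptide elute, and a fraction f lose one sialic acid before mass selection. With a common response r, the survivors give area P = rN(1 − f). The products give D = rNf at the same retention time, since they formed after the column. Hence F = D/(D + P) estimates f, provided the native smaller form is chromatographically resolved.

Survival requires passing through both the drying spray and the entrance optics, so 1 − f = (1 − s)(1 − c), where s and c are the respective losses. Ramping the cone changes only c. If c stays near zero, the ramp is flat at F ≈ s, however large s is.

To reduce s, vary desolvation temperature, desolvation gas flow and the weaker factor, capillary voltage, in a factorial design with repeated center points. Minimize F while keeping P adequate. Evidence that s dominates is narrow, so test cone and offset on the bovine peptide too. Finally, because real responses differ, calibrate against released-glycan HILIC fluorescence and verify on separate milk samples.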